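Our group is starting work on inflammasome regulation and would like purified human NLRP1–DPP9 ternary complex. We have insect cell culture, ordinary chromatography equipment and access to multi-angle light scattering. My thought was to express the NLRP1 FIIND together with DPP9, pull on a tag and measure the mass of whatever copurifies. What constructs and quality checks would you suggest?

Express free UPA as a separate SUMO fusion alongside FIIND and DPP9. The complex uses one UPA beyond that in the complete FIIND, and little becomes available spontaneously because the cleaved domain stays firmly folded together. With just two constructs, affinity capture and preparative sizing would look fine, but the micromolar interaction would come apart during the mass measurement.

Start UPA at residue 1213, immediately after SUMO, so that processing in the cells reveals its authentic N-terminus. For FIIND, use residues 1064–1376 with removable GST, preferably with M1184V to keep it monomeric. Infect with all three viruses, isolate through GST, cut off the tag and gel-filter, avoiding the void and oligomers.

Then run SEC–MALS at 0.5–1 mg/ml. You should see two overlapping peaks, which need separate fits. An earlier peak of 250–265 kDa suggests one FIIND and one UPA on a DPP9 dimer, whereas 190–200 kDa is the dimer by itself. Treat that stoichiometry as approximate. Labs do not all agree on this behaviour, so run your two-construct design in parallel and check that the heavier peak needs added UPA.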